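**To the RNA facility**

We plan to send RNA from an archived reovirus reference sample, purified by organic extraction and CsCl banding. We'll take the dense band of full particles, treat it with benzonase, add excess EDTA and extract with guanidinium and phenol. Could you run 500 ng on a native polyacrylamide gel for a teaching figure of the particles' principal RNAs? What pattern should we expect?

**Reply**

People often fear that leftover benzonase will attack the released RNA, but your EDTA and denaturing extraction will stop it.

You are also reading particle contents from a gradient fraction, where fellow travellers can be mistaken for passengers. That misleads when the true contents are scarce and resemble the background. With nearly empty shells, cellular RNA that survives purification on its own can dominate and suggest trapped ribosomes.

Your particles, however, are full. Each holds roughly 23,500 base pairs of double-stranded genome, which will far outweigh that trace background on a stained gel and give a pattern unlike rRNA.

Expect ten segments in three size groups, with three large, three medium and four small, although close neighbours may run together. Send the sample as planned, and we'll run it beside our usual ladder.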